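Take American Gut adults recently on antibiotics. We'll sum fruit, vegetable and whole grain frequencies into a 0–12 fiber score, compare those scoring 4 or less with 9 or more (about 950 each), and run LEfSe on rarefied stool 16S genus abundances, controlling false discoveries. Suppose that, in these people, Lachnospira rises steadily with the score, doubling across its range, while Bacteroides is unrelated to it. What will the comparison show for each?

The size of the contrast depends on where the two groups sit on the score. People scoring 4 or less might average roughly 3, and those scoring 9 or more roughly 10. If Lachnospira doubles linearly between 0 and 12, the groups will have about 1.25 and 1.83 times the abundance at zero, a ratio near 1.5. Dropping the middle scores sharpens this contrast, and because the trend is steady, it hides no peak or reversal.

One concern is that recent antibiotics and rarefaction will leave many samples with few or no Lachnospira reads, weakening a rank test. With about 950 people per group, however, a shift of roughly 0.15 to 0.2 standard deviations is detectable even after correction for multiple testing. A 50% increase would be around 0.3 standard deviations even if the scatter were one and a half times the mean. At a rough abundance of 0.5 to 1%, a depth of several thousand reads also gives tens of counts in a typical carrier, and the difference should comfortably clear the usual LDA threshold of 2. The signal is therefore unlikely to be lost.

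A second concern is that proportions must sum to one, so rising Lachnospira could push Bacteroides down. A gain of a few tenths of a percentage point would reduce other genera by only a few tenths of a percent of their own values, which is negligible beside the variation in Bacteroides between people. If its stated independence already refers to relative abundance, even that small effect is accounted for.

The comparison should therefore identify Lachnospira as enriched in the high-fiber group, by roughly 1.5-fold, which is less than the full doubling because the group averages lie inside the ends of the scale. Bacteroides should have similar distributions in both groups and should not be selected as a marker, apart from the small chance of a false discovery.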